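A mouse that loses interest in a two-choice task picks the same side again and again. These spells supply so many of its mistakes that an analysis of all trials says it repeats errors, although when attentive it tends to switch after them.

A thawed ball of cartilage cells can lose its surface layer, probably because the surrounding protein concentration drops abruptly. Overall viability remains high, since most cells lie inside. In each case, a figure for the whole misrepresents one part, because another part opposes or outnumbers it.

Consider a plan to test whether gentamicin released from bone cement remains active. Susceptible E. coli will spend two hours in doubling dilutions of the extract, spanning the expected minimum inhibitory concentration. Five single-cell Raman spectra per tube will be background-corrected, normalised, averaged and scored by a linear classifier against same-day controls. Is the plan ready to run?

The third processing step treats separate individuals as repeat readings of one thing. Where individuals differ, the unchanged ones dilute a response and the contrary ones subtract from it.

Both are known to occur with gentamicin near its inhibitory threshold. Roughly half the bacteria look untreated, like the cartilage interior. The others oppose each other, like the mouse's two states: nucleic-acid bands rise and protein bands fall in some, and the reverse happens in the rest. If two of five cells shift up, one shifts equally far down and two stay still, most have responded, yet the mean shows a fifth of one shift. The cement's activity would be underrated.

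The analysis therefore needs changing. Inattentive trials can be set apart, but here both opposing groups are evidence of drug action and must be kept. Subtract the matched control mean from every spectrum. Train a support vector machine on untreated and inhibited cells, using a radial kernel, because a linear boundary cannot separate both tails from the centre. Classify the five cells individually, and report the greatest dilution at which at least three show an effect.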